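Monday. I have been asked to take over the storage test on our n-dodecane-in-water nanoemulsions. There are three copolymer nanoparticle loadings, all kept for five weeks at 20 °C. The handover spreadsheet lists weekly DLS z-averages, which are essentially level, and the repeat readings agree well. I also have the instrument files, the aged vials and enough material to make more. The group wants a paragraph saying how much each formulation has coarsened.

I can't answer from that spreadsheet. Dodecane is soluble enough to ripen, and a repeatable, level z-average can accompany a widening distribution. Today I'll extract the first and last polydispersities, since a clear rise would indicate broadening.

The real job needs analytical centrifugation, which separates the sizes that DLS measures together. The old vials have no centrifuge baseline, so I'll make replicate batches and run them fresh and weekly (1% v/v, 2 mm cells, 500 to 4000 rpm in steps). I'll use d = √[18ηv/(Δρa)], with aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. Taking 0.75 g/cm³ ignores the shell but serves for trends.

What matters most is overlaying the volume-weighted cumulative curves. Does the standard deviation grow beyond replicate scatter? Does the mean shift, or a tail or second population emerge? I'll watch the highest loading closely, check by microscopy and include a squalane control to test for ripening.

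These samples may yet prove stable. For now I'll write that the z-average is unchanged and the extent of coarsening is undetermined.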